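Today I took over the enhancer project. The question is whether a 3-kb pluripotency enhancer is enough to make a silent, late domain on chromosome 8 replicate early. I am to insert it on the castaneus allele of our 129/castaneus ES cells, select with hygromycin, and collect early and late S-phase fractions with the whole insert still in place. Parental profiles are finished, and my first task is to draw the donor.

Most people would grab the standard mouse Pgk1 cassette and regard it as a mild bystander. I cannot, because that promoter can move a late domain partway toward early replication, which could either imitate my enhancer or hide its contribution.

Human PGK is the one I want. With a short transcript it leaves timing unchanged at nearly all sites where it has been examined in these cells. I will read the actual sequence to confirm the species, end the resistance transcript with a polyA signal, and avoid facing any long gene. Given a long transcript, the human promoter can advance timing too.

That makes two donors, one with the enhancer and one without, since my site still needs validating. From biological replicates I will get each allele's log2(early/late) in 50-kb windows, then test (castaneus minus 129) in edited cells minus (castaneus minus 129) in parents, by window and across the domain.

If the empty cassette shifts timing, I redesign it. If allele-resolved nascent RNA shows the enhancer boosting transcription, I remove the cassette before calling the effect independent.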